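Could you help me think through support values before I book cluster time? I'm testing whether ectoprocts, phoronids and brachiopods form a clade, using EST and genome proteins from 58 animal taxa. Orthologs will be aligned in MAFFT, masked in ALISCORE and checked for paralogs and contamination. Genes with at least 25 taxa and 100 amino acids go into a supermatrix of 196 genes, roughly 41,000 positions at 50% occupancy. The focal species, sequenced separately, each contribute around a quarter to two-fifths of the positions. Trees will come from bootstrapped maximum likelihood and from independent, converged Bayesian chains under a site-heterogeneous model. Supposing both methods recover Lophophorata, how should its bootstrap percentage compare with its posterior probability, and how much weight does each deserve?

I'd start with what each number measures. The bootstrap asks how often a clade survives resampling of sites, whereas the posterior is its probability assuming the model is right. With 41,000 positions, a small net signal on a short, ancient branch can push the posterior to 1 while resampling still overturns it.

Could the gaps group these animals? Likelihood sums over missing states, so shared absence isn't itself evidence of kinship. Each focal species has roughly 10,000–16,000 positions, and independent sampling would leave pairs sharing roughly 2,500–6,500. Trouble would need far thinner or strongly patterned overlap, so I'd expect gaps mainly to cost precision.

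I'd worry more about uneven amino acid composition among lineages, which site-heterogeneous models don't remove and which can rival the signal on short branches. A recoded run would test that.

So I expect a posterior around 0.95–1 and a lower bootstrap, possibly much lower. I'd treat the bootstrap as the more cautious guide to signal strength, remembering that a simpler likelihood model could also explain part of the gap. A posterior of 1 with a bootstrap of 60 is suggestive, while a bootstrap above 90 that survives recoding is strong. They share data, so they aren't independent confirmations.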